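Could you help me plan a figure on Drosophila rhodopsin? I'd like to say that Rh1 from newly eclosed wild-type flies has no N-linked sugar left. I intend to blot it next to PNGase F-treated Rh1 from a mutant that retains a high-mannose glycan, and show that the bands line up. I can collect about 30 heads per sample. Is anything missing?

First find out whether your gel separates Endo H-treated from PNGase F-treated mutant Rh1. Endo H leaves one GlcNAc, so if those products overlap, your planned match cannot rule out a remaining sugar. The Endo H product can run a little higher, but the evidence is too slim to count on it. The GlcNAc is the probable reason, although the aspartate that PNGase F creates could also be responsible.

Homogenize and sonicate your 30 heads in denaturing buffer raised to a final 1% SDS, and incubate for 4 hours at 22°C. Add nonionic detergent before PNGase F, since SDS inhibits it. Complete each digest separately and match the final buffers. In duplicate, load untreated extract, each digest and a mixture of the stopped digests.

If the mixture reliably forms a doublet, run wild-type Rh1 beside both references and treat it with each enzyme too. If it matches the lower reference and neither enzyme moves it, write "consistent with no N-glycan." If the mixture stays single, or this claim is central to the paper, use mass spectrometry.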